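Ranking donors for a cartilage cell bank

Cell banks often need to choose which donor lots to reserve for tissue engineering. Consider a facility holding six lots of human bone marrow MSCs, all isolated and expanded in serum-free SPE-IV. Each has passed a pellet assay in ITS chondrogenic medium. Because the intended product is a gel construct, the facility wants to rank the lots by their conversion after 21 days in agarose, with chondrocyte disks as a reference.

A ranking is meaningful only if the assay keeps the cells alive. When marrow MSCs raised without serum are dispersed in agarose, their usual pellet medium may fail to sustain them for even ten days. Scores would then describe a remnant of each lot, and useful donors could be rejected. The reference disks offer no safeguard, since chondrocytes survive these conditions.

The remedy is to retain SPE-IV at 5% for the whole induction period. This maintains viability while leaving the cells able to differentiate. Neither the cause of death nor the protective component is known, so albumin-containing ITS+ cannot be presumed equivalent.

All lots receive high-glucose DMEM supplemented with 5% SPE-IV, 50 ng/mL BMP-2, 10 ng/mL TGF-β3, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate, 1% ITS and 1% penicillin/streptomycin. First-passage cells are embedded at 9 million/mL in 2% low-melting agarose and maintained as 100 µL disks in 24-well plates. Medium is renewed daily for three days and every two to four days thereafter.

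Because the dose derives from one laboratory's experience, it should be verified locally. Around day 10, undigested disks from each lot, grown with and without SPE-IV, are compared by live/dead staining.

On day 21, cells are recovered using 500 µL of 100 U/mL agarase per disk for one hour at 37°C. They are stained with a fixable viability dye and for surface integrin α10, then fixed, permeabilized and stained for procollagen IIB. Dead cells, which may make up half the suspension and may reflect the recovery procedure, are excluded during flow cytometry.

Lots with good survival in the gel are ranked by their IIB-positive fraction. Integrin α10 alone understates conversion, and matrix staining can miss collagen that remains intracellular. The ranking does not establish long-term matrix production, and other hydrogels or MSC sources require separate validation.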